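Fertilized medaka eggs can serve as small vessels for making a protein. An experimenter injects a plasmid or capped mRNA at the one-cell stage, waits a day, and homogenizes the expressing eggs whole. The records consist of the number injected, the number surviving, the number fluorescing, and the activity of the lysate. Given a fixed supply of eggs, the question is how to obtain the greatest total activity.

Start with N eggs, of which a fraction s survive. If a fraction p of survivors express, each contributing activity a, the total is N × s × p × a.

Because nothing is dissected away, a = embryonic activity + activity outside the embryo. Customary cytoplasmic injection is chosen for the first term, but the assay rewards the sum.

That sum depends jointly on construct and site. With cytoplasmic delivery, ef1αA plasmid, β-actin plasmid and mRNA are nearly equal. Yolk delivery multiplies ef1αA activity by about 3.5, without substantially helping the others. Expression in the yolk syncytial layer is a possible, unproven explanation.

Now take the yolk-to-cytoplasm ratio for ef1αA, assuming similar total protein per egg. N cancels, p is high either way, and the survival ratio is about 0.8. The net gain is 3.5 × 0.8, or nearly three.

Hence, inject the yolk with 2–4 nL of 10 ng/µL ef1αA Ds plasmid plus 100 ng/µL Ac mRNA. These multipliers have narrow support, so measure s × p × a at both sites for your own constructs.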